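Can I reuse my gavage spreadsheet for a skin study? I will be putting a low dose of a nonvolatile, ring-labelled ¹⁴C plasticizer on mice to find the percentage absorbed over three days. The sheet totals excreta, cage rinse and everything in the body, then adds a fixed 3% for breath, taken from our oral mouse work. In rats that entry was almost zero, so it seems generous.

Most people would keep the 3% as a worst case, but oral mouse data do not cap dermal exhalation, and rat data cannot speak for mice. Even with a ring label, CO₂ can carry off about a quarter of what a low skin dose delivers. That estimate is poorly established, so measure yours. Use individual sealed flow-through chambers for all three days, venting through two isopropanol and then two 1 N NaOH traps on ice. Replace the fixed entry with the measured CO₂ and exhaled volatiles, which both count as absorbed.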